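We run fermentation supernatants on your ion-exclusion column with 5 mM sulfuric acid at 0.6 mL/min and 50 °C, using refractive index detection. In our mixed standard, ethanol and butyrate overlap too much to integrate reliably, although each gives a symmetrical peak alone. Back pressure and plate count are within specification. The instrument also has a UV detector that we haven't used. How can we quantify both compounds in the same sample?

Connect the UV detector upstream of the refractive index (RI) detector and set it to 210 nm. Butyrate absorbs there and ethanol essentially does not, so you can measure butyrate by UV and obtain ethanol by subtraction from the same injection.

1. Run about five butyrate standards spanning your sample range, and calibrate both detectors.
2. Calibrate ethanol separately on RI.
3. For each sample, determine butyrate by UV and convert that concentration to its expected RI area.
4. Integrate the overlapping RI peaks as one, subtract the butyrate area, and convert the remainder to ethanol.
5. Validate with mixed standards and a spiked supernatant. Inject uninoculated medium too, because other components absorb at 210 nm.

Subtraction becomes imprecise when there is little ethanol and much butyrate. In that case, try separating them with the column at 35 and 60 °C, within its rated limit. Butyrate generally elutes later on cooling while ethanol moves much less. Cooling raises back pressure, so reduce the flow if needed, and recheck your other analytes. Changing the acid strength is unlikely to help much, as butyrate is already almost fully protonated.

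For trace ethanol, use an enzymatic assay or headspace GC. Your peak shapes, pressure and plate count indicate a healthy column, so there is no need to replace it.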